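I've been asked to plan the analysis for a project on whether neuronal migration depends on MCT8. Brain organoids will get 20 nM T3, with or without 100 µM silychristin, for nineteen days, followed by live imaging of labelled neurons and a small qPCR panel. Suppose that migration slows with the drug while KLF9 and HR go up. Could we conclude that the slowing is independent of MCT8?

That argument uses a distant marker to decide whether a drug reached its target. It holds only if hitting the target reliably moves the marker one way, and where several routes and controls intervene, that can't be taken on trust.

Our hidden premise would be that blocking MCT8 must lower KLF9 and HR. But chronic silychristin plus T3 can raise both in brain organoids, an unexplained effect shared with deiodinase inhibition. We might rule out the transporter in the very cultures where it was blocked.

So higher transcripts wouldn't justify the conclusion, and I need evidence about the hormone itself. I'll request T3 wells without organoids, and medium saved 48 hours after the last complete change. If 1 − (T3 with organoids / T3 without) drops clearly with silychristin, and size and apoptosis are comparable, hormone handling is inhibited. I'll also ask for 3,3′-T2 and 3′-T1 measurements, with 30 µM iopanoic acid plus T3 for comparison. That reference should drive T2 above 90% of the pair. An unchanged share with silychristin would support a transport block, and keep MCT8 in contention alongside off-target effects, however high the RNA goes.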